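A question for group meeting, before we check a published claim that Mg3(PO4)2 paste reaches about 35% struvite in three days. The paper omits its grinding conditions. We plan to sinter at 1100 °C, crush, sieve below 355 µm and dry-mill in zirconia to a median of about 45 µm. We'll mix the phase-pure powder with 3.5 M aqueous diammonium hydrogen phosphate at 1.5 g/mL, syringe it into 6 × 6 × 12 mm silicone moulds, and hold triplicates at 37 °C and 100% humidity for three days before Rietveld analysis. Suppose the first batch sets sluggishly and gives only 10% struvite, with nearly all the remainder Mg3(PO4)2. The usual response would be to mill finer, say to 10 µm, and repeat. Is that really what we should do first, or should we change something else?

Could the liquid be limiting? Each millilitre brings 7 mmol of ammonium to 1.5 g of powder and, assuming a density near 1.23 g/mL, about 43 mmol of water. At six waters per struvite, that allows roughly half the paste mass to become struvite even with some newberyite forming, so the recipe doesn't cap me at 10%.

The humid chamber also gives ammonia somewhere to escape, and silicone is permeable to it. But that is a gradual loss, which explains sluggish initial setting poorly, and substantial acidification should favour newberyite, whereas my remainder is starting material. Syringing can separate liquid from coarse powder, but it generally makes the extruded paste wetter, which wouldn't starve it of reagent. Zirconia debris should be scarce and practically inert. The powder itself seems simply to be dissolving too slowly.

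That points to milling, but the mill does more than reduce size. Sintering at 1100 °C leaves well-ordered, slowly dissolving crystals, and energetic dry milling introduces defects and amorphous material that can react much faster. A brief grind to 45 µm may provide little of that activation, while the authors' unreported grind may have provided a lot. If I specify only 10 µm, I could get there by gentle or wet milling and still miss it. Prolonged dry milling can also keep increasing reactivity while agglomeration holds the median steady. Extra surface should help, but median size is an unreliable thing to steer by.

Disorder also affects the measurement. Ordinary Rietveld fractions are normalised to crystalline material, so an amorphous remainder inflates the apparent struvite content, and harder milling could exaggerate its own benefit.

I would first run a dry-milling time series on the same sintered batch, say the present grind plus one, three and six hours at fixed high speed and ball loading, leaving the paste and cure unchanged. I would add an internal standard to the diffraction samples of both powders and cements, so that conversion can be compared with amorphous content as well as size. I am fairly confident that this will raise conversion, less sure that activation explains the whole gap, and would not yet count 10% against the published claim.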